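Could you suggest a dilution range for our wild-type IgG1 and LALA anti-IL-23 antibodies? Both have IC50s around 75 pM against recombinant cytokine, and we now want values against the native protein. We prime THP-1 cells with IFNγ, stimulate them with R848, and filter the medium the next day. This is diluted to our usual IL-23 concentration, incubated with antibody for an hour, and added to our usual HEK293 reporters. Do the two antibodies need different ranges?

Use one range, and expect both IC50s near 75 pM.

A silenced antibody can need roughly ten times its usual concentration when producers secrete cytokine continuously beside the reporters. In that setting, wild-type IgG1 stays near baseline, apparently because it anchors to CD64 on the producers. Your filtration removes those cells, and both antibodies get an hour to bind a fixed amount of IL-23. This remains a soluble-cytokine assay, so your existing values are the right guide.

Prepare ten threefold dilution points starting at 10 nM, which reaches about 0.5 pM. Run both antibodies on the same plate with one batch of medium. Include antibody-free wells, medium from unstimulated cells, and an isotype control, and confirm that the diluted medium gives a signal below reporter saturation.

Read at your normal time and fit four-parameter curves with both plateaus defined. Average the log IC50s from independent experiments, then compare them directly with your recombinant values. No allowance for the Fc is needed.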